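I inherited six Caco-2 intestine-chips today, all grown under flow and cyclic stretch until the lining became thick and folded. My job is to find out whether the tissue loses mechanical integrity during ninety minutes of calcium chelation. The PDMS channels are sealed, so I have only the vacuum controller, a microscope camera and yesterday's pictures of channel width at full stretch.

Those widths mostly reflect PDMS stiffness. Cells too soft to alter them can still damp the recoil, lengthening it from roughly 0.7 to 1 second. I'll therefore release a steady 10% stretch abruptly, film five seconds at twenty frames per second, and fit strain after any jump to ε_rest + A·exp(−t/τ_c). Afterward I'll trypsinize each chip and refilm, leaving the tubing alone. Damage should pull the retardation time τ_c toward that cell-free value. Other labs have had mixed success, so I'll first verify that an untreated chip stays slower than its stripped baseline, beyond repeat scatter.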